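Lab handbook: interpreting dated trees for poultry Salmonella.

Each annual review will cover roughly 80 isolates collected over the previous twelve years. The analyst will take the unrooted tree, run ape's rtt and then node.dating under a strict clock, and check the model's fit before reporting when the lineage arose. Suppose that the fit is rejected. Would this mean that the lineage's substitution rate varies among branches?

1. Do not conclude that yet. On simulated constant-size populations with a truly strict clock, this pipeline fails roughly 20-40% of the time because it misplaces the root.
2. Obtain another root from BactDating, treedater or LSD, which fail about 5% or less under those conditions.
3. Repeat node.dating with that root fixed and nothing else changed, to isolate rooting. Compare key dates and posterior predictive and residual checks.
4. If only the original fails, rooting is the likely problem, so try the replacement. If both fail, the root remains suspect, but also examine the clock, recombination, population structure and temporal signal.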